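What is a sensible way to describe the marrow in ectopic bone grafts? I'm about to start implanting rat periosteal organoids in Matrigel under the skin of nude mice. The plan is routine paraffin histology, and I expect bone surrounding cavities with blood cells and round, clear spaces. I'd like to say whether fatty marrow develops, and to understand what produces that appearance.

**Best answer:** Change your harvest so that you can test those spaces. This system produces vacuoles that look like adipocytes on H&E but are negative for perilipin and Oil Red O. The perilipin finding comes from eight-week grafts, and whether it holds at other times is unsettled.

What matters most is saving a piece of each fixed graft for frozen sections. Keep it out of ethanol, xylene and other lipid solvents, since nothing restores extracted lipid. Collect fatty marrow too, and handle it identically. Then stain adjacent frozen sections of graft and control with Oil Red O and a perilipin antibody that recognizes both rat and mouse.

- When both are positive, you have adipocytes.
- When there is lipid without perilipin, think of oil cysts or fat necrosis.
- When neither stains and the control works, report non-adipocytic spaces.
- When only perilipin stains, or the control fails, check your processing and rerun.

For anything already in paraffin, use perilipin with the control and omit Oil Red O. Positive rims identify adipocytes, but their absence doesn't exclude oil cysts. With H&E alone, write "clear vacuolar spaces of undetermined identity". To credit any fat to the organoids, you also need a donor marker such as RT1a, as most cavity cells are the host's.

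As for why the holes appear, the leading idea is leftover Matrigel. It rests on negative stains and has not been established. Undetected lipid is still possible, since paraffin processing removes it, and perilipin can be negative after a failed stain or when dead adipocytes leave oil cysts. Even a well-controlled double negative cannot identify gel. You would have to show matrix inside the spaces.

The procedure is the same whichever explanation is right. Save the frozen tissue, run both stains with the control, and report fatty marrow only where they support it.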